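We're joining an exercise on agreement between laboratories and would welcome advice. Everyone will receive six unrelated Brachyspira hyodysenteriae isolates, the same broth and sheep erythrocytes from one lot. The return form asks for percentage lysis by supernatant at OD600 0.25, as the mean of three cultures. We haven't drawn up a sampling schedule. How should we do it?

Variation between blood lots is the familiar worry, but your common lot removes it.

Unrelated strains measured at one point raise another question, since a fixed condition can understate those that do best elsewhere. Indeed, an isolate of this species that looks weak at 0.25 can be fully haemolytic near 0.55. That becomes an error only when the early reading is taken to represent overall capacity. Your form defines the quantity as lysis at 0.25, so a low value is correct whatever the culture does afterwards.

One harvest is therefore enough. Grow three independent cultures of each isolate to 0.25, within about 0.05, and test the supernatants on washed erythrocytes with sterile broth and detergent controls. From the absorbances, calculate 100 × (sample − broth)/(detergent − broth), and report each mean with its harvest density.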